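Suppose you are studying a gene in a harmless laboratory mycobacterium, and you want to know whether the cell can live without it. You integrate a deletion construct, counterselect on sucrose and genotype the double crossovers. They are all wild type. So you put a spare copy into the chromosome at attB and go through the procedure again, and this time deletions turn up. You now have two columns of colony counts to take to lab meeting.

Most of you would announce an essential gene. But think about what you demanded of that mutant. It had to be generated by recombination, keep up in a culture of wild-type cells, and then endure sucrose. A spare copy might help with any of that, even if a pure culture of the null would grow nicely. Statistics on your two columns cannot tell these explanations apart. We know this inference can fail completely. We don't know how commonly, so you check your own gene by trying to take the spare away.

Begin by proving that your strain has lost the native gene and has just the one at attB. Now take a vector that uses that same site but confers a different resistance. Transform it in empty, and alongside, transform an equal quantity with the gene inserted. That second tube tells you how readily one vector replaces another when the cell loses nothing.

Select for the newcomer only, since the old vector must be free to leave. Use the medium and temperature your question concerns, and give slow colonies time. Then look for loss of the old resistance. A colony with both markers probably still has your gene. Follow up with PCR and a Southern blot to make sure no intact copy survives anywhere in your candidate nulls. Finally, work out verified swaps per microgram for each tube.

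Are the yields alike? Then the gene is dispensable in those conditions, and the mutant is on your plate. Grow it without antibiotic, screen for loss of the vector, measure the unmarked strain's growth and complement any phenotype. Did only the gene-bearing vector get in? Now you have good evidence of essentiality, which regulated depletion can reinforce. If nulls barely appear, sequence them for suppressors. If neither vector swaps, you have no answer and need depletion instead.

So at lab meeting, show your counts and say, "I recovered the deletion only with a second copy present. Next I will test whether that copy can be removed."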